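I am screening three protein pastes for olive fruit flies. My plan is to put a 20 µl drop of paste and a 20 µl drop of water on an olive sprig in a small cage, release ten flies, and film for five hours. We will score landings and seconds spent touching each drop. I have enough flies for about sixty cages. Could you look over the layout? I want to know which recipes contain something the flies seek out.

Change the comparison drop to plain agar. Flies can visit and linger on a moist lump with no food value far more than on water, sometimes about as much as on bait, so all three pastes could beat water whatever their ingredients.

Dissolve agar in water by heating, add nothing else, and dispense 20 µl drops once it is cool enough to spare the leaf. Try 1–2%, checking without flies that the drops stay raised for five hours.

Divide your cages among seven pairings: each paste against agar, the three comparisons between pastes, and agar against water. That last pairing measures the response to the blank itself, which matters because evidence for this effect is narrow and olive flies may differ. Randomise sides and supply drinking water separately.

Analyse each pairing on its own, with cages as replicates. Use a paired test for visits, model contact time separately, and report paste-to-agar ratios with confidence intervals. If agar beats water but a paste does not beat agar, attraction to that recipe's ingredients remains unproven.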